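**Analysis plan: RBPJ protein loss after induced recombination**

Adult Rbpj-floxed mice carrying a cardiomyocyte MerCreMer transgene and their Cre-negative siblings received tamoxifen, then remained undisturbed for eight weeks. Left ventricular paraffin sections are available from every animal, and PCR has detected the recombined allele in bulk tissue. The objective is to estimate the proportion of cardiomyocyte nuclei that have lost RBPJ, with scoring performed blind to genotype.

Sections will be stained for total RBPJ with rabbit monoclonal D10A4 (Cell Signaling). Clone T6709 will not be used for scoring, because its signal tracks Notch activation and is nearly absent from resting myocardium that contains the protein. Both genotypes would therefore appear deleted.

The endpoint will be 1 − (K ÷ C), where K and C are the positive fractions of cardiomyocyte nuclei in knockouts and controls. Because findings vary between laboratories, a pilot will compare the clones locally. Scoring will require positive control myocytes and positive non-myocytes in knockouts.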